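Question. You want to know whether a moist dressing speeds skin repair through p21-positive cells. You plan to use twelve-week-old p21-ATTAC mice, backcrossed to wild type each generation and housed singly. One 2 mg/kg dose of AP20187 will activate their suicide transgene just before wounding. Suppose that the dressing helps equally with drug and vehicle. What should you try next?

Model answer. The design infers that cells are gone because a treatment was given. Wherever a treatment leaves targets untouched, they can preserve the function under test. Similarly, electroporation from the adult mouse brain's ventricle misses nearly all sphere-forming stem cells, probably because it favours the lining, so a knockout delivered that way says little about them.

Backcrossing makes these carriers heterozygous. Surviving p21-positive cells might still respond to the dressing, and a correct hypothesis would be abandoned.

I would suspect transgene dosage first. This regimen can slow healing in homozygotes but not heterozygotes, probably because one copy kills inefficiently. As findings across labs are mixed, I would compare both genotypes before changing the schedule. Intercrossing gives one quarter homozygotes, identifiable by a genomic qPCR signal twice that of a known heterozygote. Dosing should stay at wounding, since stored mRNA supplies p21 within hours. I would count dermal and epidermal cells with p21 protein separately at 24 hours, and compare the dressing's benefit on days 1–3.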